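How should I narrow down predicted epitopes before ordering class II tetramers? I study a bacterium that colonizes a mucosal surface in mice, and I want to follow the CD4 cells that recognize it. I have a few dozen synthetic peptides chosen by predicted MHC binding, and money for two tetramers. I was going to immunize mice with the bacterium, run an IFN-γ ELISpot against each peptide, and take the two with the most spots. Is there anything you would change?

Best answer: Swap the order. Immunize with the peptides, then recall with whole killed bacteria alongside peptide wells.

Bacterial priming probably spreads the response over so many epitopes that a useful one can look negative. One responder per 100,000 cells gives just five spots from 500,000. Peptide priming expands those cells first, and bacteria in the well then test whether their epitope is naturally processed.

1. Favor abundant surface or secreted proteins. Move cleaved signal peptides and candidates with a strong second binding register down your list.
2. Inject 100 µg of each peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and give controls adjuvant alone. Prime with pools of nine, recall with subpools of three, and immunize new mice with promising subpools. Bacterial recall cannot distinguish pool members, so consider single peptides for the finalists.
3. On day 12, purify CD4 cells from draining nodes and spleen. Plate 500,000 per well with 300,000 irradiated naive splenocytes.
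4. Give separate wells peptide at 25 µg/mL, killed bacteria, no antigen, irrelevant peptide or ConA. Titrate around 10⁸ bacteria for the best separation from control mice. Develop for IFN-γ after about 46 hours, since IL-17A alone can miss useful epitopes.
5. Subtract no-antigen counts. Keep candidates whose peptide and bacterial responses both exceed those of adjuvant-only mice. Do not rank by peptide spots, because even a powerful immunogen may never be presented from bacteria.
6. Make two tetramers, since a passing candidate can still fail. Colonize mice by your intended route and magnetically enrich binders from draining nodes. Require more CD44-high CD4 binders than in sham-treated mice, with minimal CD8 staining. Only this shows that colonization primes the cells.

Support comes from one bacterial species in C57BL/6 mice, and the sensitivity gain is unknown. Your design may still find dominant epitopes, which you can check with a parallel group.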